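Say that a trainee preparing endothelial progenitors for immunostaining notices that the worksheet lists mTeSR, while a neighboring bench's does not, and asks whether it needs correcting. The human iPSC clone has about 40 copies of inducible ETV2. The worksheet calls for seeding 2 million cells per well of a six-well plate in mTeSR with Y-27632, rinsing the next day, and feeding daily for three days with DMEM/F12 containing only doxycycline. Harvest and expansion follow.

No correction is needed. With high-copy ETV2 clones, mTeSR gives lower purity when it is the medium used during doxycycline treatment. On this worksheet, it serves only for seeding and is rinsed away before induction begins. The cells then spend all three days in plain DMEM/F12, the condition that gives over 95% CD31+CD144+ cells from a nearly confluent start.

Keep mTeSR for routine growth and plating. Follow the worksheet as written, with doxycycline at 1 µg/mL, then harvest at 72 hours and expand the cells for staining.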